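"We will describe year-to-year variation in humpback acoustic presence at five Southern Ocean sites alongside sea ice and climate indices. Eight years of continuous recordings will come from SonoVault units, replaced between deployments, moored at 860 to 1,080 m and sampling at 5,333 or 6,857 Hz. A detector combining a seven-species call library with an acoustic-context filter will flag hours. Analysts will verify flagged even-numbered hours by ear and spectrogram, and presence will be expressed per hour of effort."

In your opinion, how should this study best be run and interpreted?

Let's draw the chain from a calling whale to a verified hour and ask what could fake a quiet year. Since we swap recorders, an insensitive unit could do it. But we need only one recognizable call to score an hour, and humpbacks often call repeatedly. A few decibels of lost sensitivity would trim marginal hours, and would matter little while ocean noise exceeds instrument noise. Erasing a season would take a gross fault, which should also show in the background spectrum and in the seal and other whale calls we already record. A decline across sites would need several units to fail together, so this is an unlikely explanation for a strong regional pattern.

Next we have the detector, whose context filter might reject humpbacks during other species' choruses. Verifying flags removes false positives but cannot recover misses. Still, misses would have to change greatly between years to create a large contrast, and choruses mostly recur seasonally. Listening to a modest sample of unflagged hours will put a number on that. Using even hours costs little because we still sample throughout every day.

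So we can run the study essentially as proposed. We bring both sampling rates to a common band below about 2.6 kHz, which retains plenty of humpback sound, keep detector settings fixed and inspect each deployment's long-term spectrum as routine quality control. We divide verified positive even hours by usable recorded even hours, treating gaps as missing. Then we compare matching months across years at each site, alongside local ice concentration and the climate indices.

We should read large changes shared across sites as real changes in humpback acoustic presence. Silence means that whales were not calling within range, which can reflect either absence or quiet animals. With eight years and sites sharing the same climate, we present the climate relationships as descriptive associations.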